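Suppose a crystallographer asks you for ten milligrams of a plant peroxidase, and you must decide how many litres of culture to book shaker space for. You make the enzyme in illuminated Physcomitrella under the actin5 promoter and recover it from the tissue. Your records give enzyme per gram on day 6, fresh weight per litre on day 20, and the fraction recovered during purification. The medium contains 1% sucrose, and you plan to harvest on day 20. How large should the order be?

The volume is the amount required divided by three numbers multiplied together: enzyme per gram, grams per litre and fractional recovery. You seem to have all three. But the first two must come from the same harvest day. In this system, 1% sucrose can leave the first week's product untouched and then eliminate nearly all of it by the third. You could fill every shaker and have little to purify.

So settle the medium before doing the arithmetic. Drop the sucrose, and don't substitute glucose, which can cut product per gram tenfold or more with no compensating growth. Grow at least three sugar-free cultures untreated and three with 10 µM of the auxin 1-naphthaleneacetic acid. Yes, sugar induces caulonema just as auxin does, but those filaments do not predict yield. You have to test the hormone itself.

Weigh and assay repeatedly through day 20, find the condition and day giving the most enzyme per litre, and calculate your volume from those values. The sugar effect is not established across proteins, so run your old recipe alongside to check.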